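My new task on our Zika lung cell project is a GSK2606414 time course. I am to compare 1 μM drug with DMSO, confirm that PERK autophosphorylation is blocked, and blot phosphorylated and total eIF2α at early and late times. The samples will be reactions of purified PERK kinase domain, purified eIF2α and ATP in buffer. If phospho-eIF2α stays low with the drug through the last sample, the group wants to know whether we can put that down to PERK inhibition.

This drug and a late time point make me think of IRE1α. In Zika-infected lung epithelial cells, GSK2606414 blocks PERK and also partially lowers IRE1α phosphorylation at 48 and 72 hours. A late phenotype in those cultures can't simply be assigned to PERK, and both sensors need blotting whenever a result is interpreted.

But my samples are purified proteins in buffer. There is no IRE1α in the tube for an off-target action to affect, and no signaling network through which PERK could sustain it. Whichever explanation holds in cells, the problem has no way to arise here, however long I incubate. PERK is the only kinase present, so it is the source of any phosphate added to eIF2α.

I'll run the assay as proposed, with matched DMSO, stopping each aliquot in SDS sample buffer. After confirming the block on PERK, I'll divide phospho-eIF2α by total eIF2α, compare drug with vehicle at each time, and report the reduction, early or late, as PERK inhibition.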